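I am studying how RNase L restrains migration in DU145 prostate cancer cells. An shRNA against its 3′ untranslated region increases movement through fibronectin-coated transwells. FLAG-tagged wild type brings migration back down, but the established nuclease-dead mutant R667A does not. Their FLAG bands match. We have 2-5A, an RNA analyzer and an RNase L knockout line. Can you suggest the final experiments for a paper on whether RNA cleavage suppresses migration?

What stands out is that R667A is your only inactive construct, and RNase L also binds other proteins. The substitution could change conformation or binding without changing the FLAG band. R667A can fail where RNase L disabled by another route rescues fully, so your conclusion could reverse. Another nuclease-site mutant might simply share its defect.

1. Make Y312A first. It changes one residue that contacts the activator 2-5A, away from the nuclease domain. You can add K240N/K274N, but do not substitute it for Y312A, since it alters motifs that may also hold domains together.
2. Add residues 1–335, which retain the whole ankyrin interaction domain and lack the nuclease. Avoid the shorter E265X, which cuts into that domain.
3. Express these, wild type and R667A at matched levels in your depleted cells. Include empty vector and repeat the transwells.
4. Transfect 2-5A and measure ribosomal RNA cleavage for every variant in the knockout line. Ideally, repeat this in the cells used for migration.
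5. Tabulate cleavage against rescue. One verified inactive variant that suppresses migration argues that cleavage is dispensable, even if the others fail. If all fail, a requirement becomes more plausible but is still unproven.
6. Challenge any rescue by Y312A. Its nuclease site is intact, and a bulk assay can miss weak or selective cutting. Rescue by the fragment in knockout cells would be stronger evidence.
7. Compare partners by co-immunoprecipitation before blaming any failure on altered binding.

The evidence for cleavage-independent control of migration is thin, resting on one mutant whose inactivity was checked in another cell type. The fragment's effect on migration is also unestablished. Steps 4 and 6 let you check both yourself. With today's data, write that R667A did not rescue and that dependence on cleavage remains open.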